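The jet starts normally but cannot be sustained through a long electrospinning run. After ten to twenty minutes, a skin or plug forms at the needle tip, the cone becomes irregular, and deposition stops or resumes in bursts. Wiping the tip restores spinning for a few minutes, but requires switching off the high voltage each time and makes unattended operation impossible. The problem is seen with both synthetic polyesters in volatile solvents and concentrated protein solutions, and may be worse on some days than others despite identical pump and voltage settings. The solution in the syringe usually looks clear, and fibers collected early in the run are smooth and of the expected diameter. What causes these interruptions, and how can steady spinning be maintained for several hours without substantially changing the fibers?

The most likely cause is solvent evaporating from the droplet and leaving a skin, with room temperature and humidity explaining the bad days. Try these in order:

1. Shield the tip with solvent vapor. Bubble nitrogen through the spinning solvent and feed it through a coaxial sleeve, starting around 20 to 50 mL/min, with fume extraction. This slows drying at the tip while leaving the fibers largely unchanged.
2. Keep the droplet small. If it grows before skinning, reduce the flow by 10 to 20% or raise the voltage slightly. If the cone retreats into the needle, do the opposite.
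3. Control the air. Block drafts and hold the temperature and humidity of a good day, often 30 to 40% relative humidity. Moist air can precipitate polyesters, while dry air speeds skinning of aqueous proteins.
4. For proteins that gel on cooling, such as aqueous gelatin, keep the syringe and needle near 40 °C. Avoid this with native collagen.

To distinguish the causes, put a piece of plug in a closed vial and warm it. Melting suggests gelation, whereas a dry skin needs fresh solvent.

If clogging persists, run pure solvent through a coaxial outer needle at about 5 to 10% of the solution flow. Adding a less volatile cosolvent, such as 10 to 20% DMF for polyesters, also helps but usually changes the diameter. Before running unattended, complete one supervised run and compare early and late fibers.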